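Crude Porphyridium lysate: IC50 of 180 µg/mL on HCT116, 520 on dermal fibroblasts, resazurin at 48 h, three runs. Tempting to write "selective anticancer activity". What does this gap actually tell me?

It tells you that the lysate halves resazurin reduction at about a threefold lower concentration in HCT116 than in these fibroblasts. That selectivity index of 2.9 is worth following up, but doesn't establish selective anticancer activity.

The likeliest alternative is growth rate. HCT116 cells double in roughly 20 hours and fibroblasts much more slowly, so a general growth inhibitor can look selective at 48 hours. Tissue origin, cell density and serum differences can also contribute. Potency is modest too, as a common benchmark for crude extracts is below 20 to 30 µg/mL.

First check that the gap holds in each run, and calculate a confidence interval from the log ratios. Porphyridium's phycoerythrin fluoresces in the same range as resorufin, so include cell-free lysate blanks at every dose and wash before adding resazurin.

If you used unwashed dried biomass, some toxicity may come from growth-medium residues. Wash a portion twice in isotonic medium before lysis and test both lysate and washes. Activity that moves into the washes could be either residue or a soluble algal compound.

Then repeat in matched serum with cell counts at dosing and 48 hours, and calculate GR50 values, which correct for division rate. If the gap survives, add a cell death assay, another colorectal cancer line and non-tumour colon epithelial cells.

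For now, you could write: "The crude lysate decreased metabolic activity with a 2.9-fold lower IC50 in HCT116 cells than in dermal fibroblasts (180 versus 520 µg/mL, 48 h, n = 3)."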